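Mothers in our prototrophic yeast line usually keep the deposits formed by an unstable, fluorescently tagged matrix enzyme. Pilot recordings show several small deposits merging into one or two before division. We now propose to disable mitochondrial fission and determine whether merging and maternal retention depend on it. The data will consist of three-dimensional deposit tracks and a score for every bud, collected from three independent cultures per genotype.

The analysis will proceed in four steps.

First, we will establish which genotypes can answer the question by assigning every deposit to a net or a tubule. Cells lacking only DNM1 develop nets that bring deposits together, so good retention there cannot show that fission is dispensable, even after volume normalization. Our inference will rest on tubular dnm1Δ fzo1Δ cells, constructed by removing DNM1 first.

Second, we will quantify merging. Expression will be induced for 90 minutes, and deposit number and mean distance from their centroid will be followed for two further hours. We predict slower merging in dnm1Δ fzo1Δ than in the parent. If the remainder occurs through the matrix, it should nearly vanish in dnm1Δ mgm1Δ, where that compartment is probably interrupted.

Third, we will calculate the share of deposit-positive buds from about 200 divisions per genotype, also comparing mothers that began with equal counts.

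Finally, we will conclude that remodeling aids retention only if the tubular mutants both merge deposits more slowly and transmit them more often. This design cannot separate fission from fusion.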